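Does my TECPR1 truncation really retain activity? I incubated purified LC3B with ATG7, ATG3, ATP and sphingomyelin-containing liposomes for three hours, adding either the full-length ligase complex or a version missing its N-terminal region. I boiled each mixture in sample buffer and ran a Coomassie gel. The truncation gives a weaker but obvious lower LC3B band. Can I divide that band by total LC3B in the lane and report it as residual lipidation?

Not yet. ATG7 and ATP make soluble AMPylated LC3B, which can co-migrate with LC3B-II, so even a dead ligase can look active. Repeat the reactions and pellet the liposomes (180,000 × g, 30 minutes) before adding detergent. Bring pellet and supernatant to equal volumes and load equal amounts by volume. Percent lipidation is 100 × lower pellet band / all LC3B in both fractions. Include a no-ATG3 reaction, whose pellet sets the background your truncation must exceed. Omitting ATP cannot expose the problem, because that removes both products.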